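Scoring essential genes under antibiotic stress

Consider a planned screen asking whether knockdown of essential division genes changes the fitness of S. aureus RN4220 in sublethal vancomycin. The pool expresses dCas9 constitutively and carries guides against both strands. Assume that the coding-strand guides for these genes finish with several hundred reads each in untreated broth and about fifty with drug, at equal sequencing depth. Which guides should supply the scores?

Endpoint counts reflect a guide's starting abundance, the cost of its knockdown and any added effect of the drug. When knockdown alone is very costly, as for many ribosomal genes, coding-strand guides can fall below 10 reads in both arms, and milder template-strand guides are then scored separately.

Here both arms retain ample reads, so the usual comparison holds even though the genes are essential. Calculate normalized log2(treated/untreated) for each coding-strand guide, take the gene median, and test it against intergenic guides. Report significantly negative scores as reduced relative fitness in vancomycin.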